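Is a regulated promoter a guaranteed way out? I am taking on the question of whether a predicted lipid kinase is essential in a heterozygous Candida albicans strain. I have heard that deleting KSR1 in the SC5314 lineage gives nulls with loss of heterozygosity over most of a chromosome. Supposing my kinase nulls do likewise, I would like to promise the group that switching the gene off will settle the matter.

I cannot promise that. A conditional shut-off is the first thing to try when loss of heterozygosity (LOH) is confined to nulls, but it may not give a clear answer. Growth under repression, for instance, could reflect leftover expression.

First I must learn whether that is my situation. I will genotype parental heterozygous sites beside the kinase gene and down both arms in the parent, each null and unscreened controls made by the same method. LOH in the controls would make a different method, or more screening, my first attempt. A null with intact heterozygosity and an otherwise sound genome could simply be used.

The shut-off strain needs verification too, since a correct PCR says nothing about the remaining chromosome. I will sequence it with its immediate parent, checking that alternate reads over total reads stays near 0.5 at heterozygous sites. In 500-base windows, 2 × mean window depth / median nuclear depth should stay near two.

Nulls with large LOH would demonstrate viability only in their changed background. I will present the shut-off as an experiment worth trying and leave essentiality open meanwhile.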